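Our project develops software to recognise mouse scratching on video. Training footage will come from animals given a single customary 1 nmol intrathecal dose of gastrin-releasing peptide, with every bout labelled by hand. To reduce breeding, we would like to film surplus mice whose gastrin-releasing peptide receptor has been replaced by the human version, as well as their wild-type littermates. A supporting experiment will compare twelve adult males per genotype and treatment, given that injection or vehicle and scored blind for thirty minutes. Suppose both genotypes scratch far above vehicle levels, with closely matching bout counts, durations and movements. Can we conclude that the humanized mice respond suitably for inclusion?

We want to go from matching behaviour to interchangeable footage, which requires that the peptide causes the scratching, that the comparison reflects the filming conditions, and that the software sees the same movements in both genotypes. The vehicle groups account for scratching caused by handling and injection, blind scoring protects the comparison, and the dose and route are those we will use for filming.

The shakiest step would be to infer that the human receptor works normally. One nanomole in a few microlitres gives an injected concentration in the hundreds of micromolar, far above the receptor's nanomolar affinity. Even after dilution, a poorly expressed or weakly coupled receptor might drive a full response. The peptide could also recruit the related neuromedin B receptor, which itself evokes scratching. We could therefore see matching behaviour in mice whose replacement receptor is substantially impaired.

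But would that spoil the footage? Our software learns from a hind paw rising, striking the skin and returning, with every bout labelled by hand. A different receptor mechanism matters only if it changes those movements or yields too few examples, and we are supposing that counts, durations and movements all match. A difference at lower doses would never appear in these recordings, so neither a dose-response curve nor an antagonist experiment would change our decision.

We might also worry that twelve males per group could miss a subtle difference. However, a small shift in frequency would only alter the number of examples, and movement differences within the ordinary spread between mice are variation the software should learn anyway. The comparison speaks directly to adult males, and using littermates makes systematic differences in appearance unlikely.

So yes, given that result we can include the humanized mice as planned. The experiment would not establish equivalent receptor pharmacology, but that uncertainty poses little risk to a training set filmed at this dose.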